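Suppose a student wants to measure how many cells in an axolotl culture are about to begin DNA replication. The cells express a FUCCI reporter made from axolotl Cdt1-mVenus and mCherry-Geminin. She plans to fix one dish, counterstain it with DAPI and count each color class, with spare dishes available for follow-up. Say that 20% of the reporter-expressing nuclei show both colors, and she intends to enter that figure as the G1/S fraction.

**1. Why might 20% be too high?**

In cultured axolotl cells, this reporter shows both colors during two periods, one at G1/S and another running from G2/M through mitosis. Color alone cannot tell them apart.

**2. What should she examine first?**

Findings vary among laboratories, so she should inspect her own mitoses and DNA content. Double-positive early mitoses, or double-positives with twice the DNA of mVenus-only nuclei, reveal the second period. If early mitoses are mCherry-only and double-positives have near-G1 DNA, her figure stands.

**3. If both periods appear, how can she estimate G1/S?**

She should try an EdU pulse spanning G2 plus M in a spare dish. The premise is that G2/M cells have recently copied their DNA, while G1/S cells have not detectably begun. Mitoses should be labeled and mVenus-only nuclei mostly unlabeled. After tallying mitoses separately, she scores labeled double-positives as probable G2/M and unlabeled ones as G1/S. If double-positives still make up 20% and three quarters are unlabeled, she reports 20% × 0.75 = 15% at G1/S.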